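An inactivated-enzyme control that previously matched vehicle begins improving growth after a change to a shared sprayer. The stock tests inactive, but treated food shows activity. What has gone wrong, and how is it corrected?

The shared sprayer is almost certainly carrying active enzyme onto the control food, probably from residue in the nozzle, tubing or reservoir.

To confirm it, spray plain buffer through after the usual cleaning and assay the output. Also apply inactivated stock to food with a clean pipette, alongside untreated food. If the sprayed buffer is clean, check for drift or shared trays. Activity in the pipetted sample above food background would instead suggest refolding, which calls for harsher inactivation, such as autoclaving.

Give each treatment its own labelled sprayer of the same model, calibrated by weight delivered. Prepare controls first, dry them separately, and verify that the finished food has only background activity. Discard contaminated food and repeat the affected comparisons with fresh animals, since those runs probably underestimate the enzyme's benefit.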